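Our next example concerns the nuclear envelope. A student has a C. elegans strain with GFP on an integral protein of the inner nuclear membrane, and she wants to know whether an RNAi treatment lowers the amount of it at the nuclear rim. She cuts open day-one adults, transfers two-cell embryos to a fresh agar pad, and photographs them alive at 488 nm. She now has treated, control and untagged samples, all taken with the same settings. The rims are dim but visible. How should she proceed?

She should measure the images she has. You may be thinking of hot water, since this is a faint, membrane-anchored reporter in a worm, so let us recall what that treatment is for. The adult intestine is packed with granules that fluoresce under 488 and 561 nm excitation. When they hide a reporter, a brief exposure to 95°C water nearly eliminates their glow, and membrane-anchored tags generally survive it.

Now look at what is on her pad. A two-cell embryo has not made an intestine or any gut granules, and the mother's gut was left behind at dissection. Heat would have no granule signal to remove, and it would give her a possible source of distortion to rule out.

So she chooses embryos at the same point in the cell cycle, takes the section through the middle of each nucleus, and traces the rim. She subtracts the corresponding value from untagged embryos, averages the two nuclei in each embryo, and compares treated with control across independent RNAi preparations. Ordinary live imaging answers her question.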